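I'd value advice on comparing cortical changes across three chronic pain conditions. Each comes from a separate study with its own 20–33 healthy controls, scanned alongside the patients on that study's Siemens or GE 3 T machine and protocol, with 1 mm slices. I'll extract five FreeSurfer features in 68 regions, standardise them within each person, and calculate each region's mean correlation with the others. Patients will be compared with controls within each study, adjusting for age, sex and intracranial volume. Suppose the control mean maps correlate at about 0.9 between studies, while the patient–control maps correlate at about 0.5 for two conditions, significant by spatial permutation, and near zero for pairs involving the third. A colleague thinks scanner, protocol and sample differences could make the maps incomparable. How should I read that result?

The telling detail is that every patient group has controls scanned on the same machine and protocol. Scanner effects shared by both groups largely cancel in the subtraction, and standardising each feature within a person has already removed global offsets and scaling.

For your colleague's concern to hold, acquisition or sampling would have to reshape the regional pattern substantially. Control maps correlating at about 0.9, across different scanners and people, indicate that they do not. Remaining site differences would have to affect patients differently from their own controls, and do so similarly in two independent studies, to produce the 0.5 correlation.

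I would therefore treat the maps as comparable. Two conditions share a moderately similar pattern of cortical change, with about a quarter of the regional variance in common and more agreement than spatial smoothness explains. The third shows no detectable resemblance to either. With 20–33 controls per study, that could reflect a different pattern or a weak effect, so report the correlations alongside each condition's regional effect sizes.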